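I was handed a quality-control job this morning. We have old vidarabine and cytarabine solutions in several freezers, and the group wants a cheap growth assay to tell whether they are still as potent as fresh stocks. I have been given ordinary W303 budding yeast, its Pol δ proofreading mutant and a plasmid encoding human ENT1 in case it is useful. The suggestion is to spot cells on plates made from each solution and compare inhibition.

Neither strain carries a kinase that activates these drugs well. Fresh and spoiled solutions could both leave growth untouched, and I might discard good stock. The ENT1 plasmid would not supply the missing first phosphorylation, and on the right medium yeast takes up enough drug unaided.

First, I will give both strains human adenosine kinase (ADK) for vidarabine and human deoxycytidine kinase (DCK) for cytarabine. I want both because vidarabine is a relatively poor substrate for DCK. They can share an insert at LEU2, with the TEF1 promoter and CYC1 terminator around ADK, and the ADH1 promoter and terminator around DCK.

Second, I need defined medium containing no thiamine, adenine, uracil or leucine. The insert covers leucine, but I must fix ade2 and ura3 myself. Omitting thiamine may derepress native transporters. That explanation is only an inference, but I will keep the omission, and I cannot assume rich plates would work.

Third, I will blot for both kinases in both strains, so that an expression difference does not mislead me.

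Fourth, I will calibrate with fresh drug, working outward from 10–20 μM. I will spot threefold dilutions of the engineered mutant, the engineered parent and a kinase-free control, then follow them for five days. I am looking for doses that hold back only the mutant. Gemcitabine should affect the two engineered strains about equally, which gives me a specificity check. If inhibition is feeble despite good expression, I will bring in ENT1.

Finally, I will run old and fresh solutions side by side at matching nominal concentrations. A solution that needs twice the dose for equal inhibition has roughly half the activity. I do not know how finely spots can resolve potency, so I will include deliberately diluted fresh stock to see what loss I can detect.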